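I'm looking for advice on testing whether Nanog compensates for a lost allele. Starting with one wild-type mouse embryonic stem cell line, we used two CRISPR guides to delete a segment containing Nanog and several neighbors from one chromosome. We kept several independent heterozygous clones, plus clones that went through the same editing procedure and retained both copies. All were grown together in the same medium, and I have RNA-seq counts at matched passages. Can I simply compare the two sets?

Yes, use the intact clones as your two-copy reference. In embryos bred from a mother with a multigene deletion, changes to the egg can inflate expression, and crosses in both directions are needed to expose that. Your deletions were made in culture from a single line, so there is no difference in maternal genotype to untangle.

Verify each clone's copy number and karyotype, and check that the cultures are similarly undifferentiated. Normalize the libraries as you normally would, then average any replicate cultures to give one Nanog value per clone. Divide the mean for heterozygous clones by the mean for intact clones, working on the linear scale. Call this R, and report 2R − 1 as the proportion of the shortfall made up.

Build the confidence interval from variation among clones, since they are your independent units. An interval for R wholly above 0.5 supports compensation. Describe it as the response to this deletion, because attributing it specifically to Nanog feedback would take a separate test.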